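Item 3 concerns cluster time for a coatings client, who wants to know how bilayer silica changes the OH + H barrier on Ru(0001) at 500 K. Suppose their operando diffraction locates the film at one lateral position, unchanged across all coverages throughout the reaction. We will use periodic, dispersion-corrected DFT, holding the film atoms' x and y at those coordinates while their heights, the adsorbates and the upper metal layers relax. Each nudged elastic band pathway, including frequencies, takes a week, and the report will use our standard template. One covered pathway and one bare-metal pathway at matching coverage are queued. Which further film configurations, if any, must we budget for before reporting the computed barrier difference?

It helps to walk through the reaction and ask what the film can do at each stage. At the start, OH and H sit on ruthenium beneath a weakly bound silica sheet. Such a sheet could lie in several lateral positions, each placing different atoms above the reactants. If its position were unknown, or shifted with coverage, we would need several pathways. Here, diffraction finds one position under working conditions at every coverage, so other placements would describe a surface the client does not have.

Next, H moves towards OH and crosses the transition state. Diffraction averages over time and would miss that brief event, so could the film slide just then? An extended, stiff sheet will not move as a whole for one reacting pair. In a small periodic cell it might, because every repeated cell reacts at once, and fixing x and y prevents that artefact. The constraint also suppresses small local sideways distortions, but the reaction happens on the metal, without anything squeezing through a silica ring. Their effect should be small and partly cancel between the initial and transition states. The main way the film makes room is by lifting, which we allow.

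Once water forms, it may stay trapped, diffuse or escape. Those later steps can affect the measured rate, but they are outside the OH + H barrier we were asked for.

Finally, we subtract the two barriers. Matching coverage keeps adsorbate crowding from being mistaken for an effect of the film, and using the same method cancels part of the DFT error. The frequencies already budgeted will check each saddle point and supply the vibrational corrections at 500 K.

No further film configurations need budgeting. Run the covered and bare-metal pathways as queued, two pathway-weeks in total, and report the difference for the measured film position in the standard template. We can be confident in that scope because the client's measurement has already settled where the film sits.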